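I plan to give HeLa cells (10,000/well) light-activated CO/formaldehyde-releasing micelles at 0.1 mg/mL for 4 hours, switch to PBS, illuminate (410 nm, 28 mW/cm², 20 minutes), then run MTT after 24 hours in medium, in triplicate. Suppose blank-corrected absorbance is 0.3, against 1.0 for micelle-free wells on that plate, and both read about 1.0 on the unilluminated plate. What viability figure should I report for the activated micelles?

MTT was developed for cultured cells exposed to soluble agents, and it assumes that formazan comes only from cells, that each surviving cell makes about the usual amount, and that nothing else absorbs appreciably near 570 nm. HeLa cells suit it well, so I need to ask whether these micelles or their products break those assumptions.

My first thought is that CO inhibits respiration and formaldehyde disturbs metabolism, so living cells might make less formazan. To explain this result without any loss of cells, that suppression would have to be about 70% a full day later. CO binding is reversible and the gas escapes, while free formaldehyde is metabolised or removed with the PBS. After 24 hours in medium, a deficit that large much more probably reflects dead cells and arrested growth, although MTT cannot separate the two.

Could the material itself distort the colour? Micelles can carry dyes or interact with formazan, but most are removed before illumination, and the dark micelle wells match their controls. Photoproducts could behave differently, yet any that absorbed light or reduced MTT would raise the reading, and the small residue is unlikely to hide most of the formazan.

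Then there is the illumination, which comes to about 34 J/cm². That much violet light could harm cells, particularly in riboflavin-containing medium. Here it is delivered in PBS, and the illuminated micelle-free wells read 1.0, just like the dark ones, so light and handling alone have no apparent effect.

I would report 30% viability by MTT at 24 hours, calculated as 0.3 divided by 1.0 against the illuminated micelle-free control, with the spread of the triplicates. Alongside it I would report about 100% for unilluminated micelles and for light alone. The figure describes the activated micelles as a whole, without apportioning the effect between CO, formaldehyde and other photochemistry.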